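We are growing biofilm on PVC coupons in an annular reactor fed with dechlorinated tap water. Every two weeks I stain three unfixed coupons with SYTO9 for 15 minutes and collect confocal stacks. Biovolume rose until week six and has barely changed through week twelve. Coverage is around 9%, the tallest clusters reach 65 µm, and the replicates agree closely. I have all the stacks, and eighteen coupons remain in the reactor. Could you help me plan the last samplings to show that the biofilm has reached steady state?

First, open XZ and YZ sections through the largest clusters at every time point and look for bright shells around dark cores, which projections can hide. Even a film as sparse and thin as yours can contain clusters that stain only on the outside. Biovolume then misses the most material when there is most to measure, and can stay flat while cells multiply several times over. Your replicates would all share that bias.

Use the remaining coupons as follows.

1. On your most developed biofilm, raise the dye concentration or staining time until the interiors stop brightening. Check background on sterile PVC.
2. At each remaining sampling, split every coupon and image one piece. Note any staining change, since it could raise biovolume by itself.
3. Sonicate the other piece for about three minutes in filtered, dechlorinated water. Scrape, rinse, and pool the liquids.
4. Count total cells by flow cytometry with SYBR Green I, and intact cells with propidium iodide added. Obtain intracellular ATP by subtracting ATP in a 0.1 µm filtrate from total ATP. Multiply each concentration by pooled volume and divide by sampled area.
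5. Calculate biovolume per area as foreground voxels × voxel volume ÷ imaged area. Where clusters are hollow, report this as a lower bound, alongside a value obtained by filling their outlines slice by slice.

If counts and ATP climb while biovolume stays flat and clusters look hollow, take the trend from counts and ATP and use the images for structure. If all three level off, steady state is supported for those dates. Weeks six to twelve remain inconclusive if their clusters are hollow.

Poor dye penetration is the likely cause of dark cores, but light attenuation and real cavities are possible, so validate stronger staining and filling against your counts. Those counts can themselves be skewed by clumps, sonication damage, or extracellular DNA.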